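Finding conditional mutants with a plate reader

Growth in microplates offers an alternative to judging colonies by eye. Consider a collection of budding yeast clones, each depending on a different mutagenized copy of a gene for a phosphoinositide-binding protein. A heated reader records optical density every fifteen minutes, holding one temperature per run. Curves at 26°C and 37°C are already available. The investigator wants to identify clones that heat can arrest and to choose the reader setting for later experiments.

Two temperatures cannot show what happens between them, however precise the curves. Warming stresses a mutant protein, but it also changes the cell in ways that may help that protein. On agar, certain full-length boi1 mutants lacking BOI2 grow at 26°C, fail at 35°C and grow at 37°C. A heat-induced rise in PI(4,5)P2 may support their weakened PH domain, although this is unproven. Ranking clones by their 37°C growth would miss such alleles, and a hotter run might miss them too.

1. Check the strains. Carry variants on a centromeric plasmid, with the chromosomal gene and any redundant paralog deleted and the covering URA3 plasmid removed on 5-FOA at 26°C. For BOI1, this route yields alleles where integration has failed.
2. Inoculate matched plates from 26°C cultures, including the parent and blanks on each.
3. Run them at 26°C, 35°C and 37°C, adding 33°C if possible. Measure the liquid temperature in spare central and edge wells, because two degrees can change the answer.
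4. Follow growth for up to two days. At each temperature, divide each clone's exponential growth rate by the parent's.
5. Retain clones that grow well at 26°C and fail in any warmer run. Recovery in a hotter run is no reason to reject one.
6. Repeat the whole range with fresh cultures and with dilutions on agar. Assign each allele a setting at which it reliably fails while the parent grows.
7. Confirm wild-type rescue, sequence, and rebuild the mutation on the same kind of plasmid. Profile any altered construct again.
8. Run later suppressor tests at the verified setting, with empty-vector wells to expose drift.

Recovery is documented for one gene in one background, and its frequency elsewhere is unknown. The intermediate runs therefore supplement the 37°C run and show whether it matters for the gene in hand.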